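Polymer particles about 30 µm across can hide in a cellulose solution that still pours. I read that they form during grafting reactions, get trapped when water precipitates the cellulose, and survive washing. Infrared analysis then reports them as grafted polymer. What strikes me is that a measurement blind to origin lets a side reaction swell the apparent yield.

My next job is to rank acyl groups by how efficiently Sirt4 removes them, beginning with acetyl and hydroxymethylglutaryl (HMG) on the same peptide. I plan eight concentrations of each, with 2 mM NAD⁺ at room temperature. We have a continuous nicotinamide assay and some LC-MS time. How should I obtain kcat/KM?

Nicotinamide is equally silent about its origin. Deacylation is my grafting, and NAD⁺ hydrolysis supplies my loose particles. Whichever substrate provokes more hydrolysis will get an undeserved lead. The chemists can spin their particles out, but my two sources yield the same molecule, so I must calibrate.

HMG peptide is known to stimulate this hydrolysis, which disappears from a no-peptide blank. Roughly 40% of its signal is deacylation, on limited data, whereas acetyl runs near 1:1. HMG would gain about 2.5-fold unfairly.

For each substrate, I'll quench initial and final aliquots with an equal volume of 0.5% trifluoroacetic acid, measure product by LC-MS against standards, and divide by blank-corrected nicotinamide. After checking that each fraction holds across times and concentrations, I'll multiply the corresponding kcat/KM by it before ranking.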